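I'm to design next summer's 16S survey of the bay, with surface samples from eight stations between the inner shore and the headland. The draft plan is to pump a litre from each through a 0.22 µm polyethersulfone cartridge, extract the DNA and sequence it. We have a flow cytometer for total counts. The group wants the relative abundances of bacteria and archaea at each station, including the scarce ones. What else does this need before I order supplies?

I need to think about what leaves the cartridge. Roughly a tenth of the heterotrophic prokaryotes in coastal surface water go through this kind of filter. They are smaller on average and richer in Pelagibacterales, Actinomarina and Marine Group II archaea, whereas cyanobacteria mostly stay behind. The cartridge alone would tell me which taxa are common, but it would underrepresent small-celled groups, and we want proportions.

So I'll collect the cells in the outflow on a 0.1 µm filter and sequence both fractions.

Pooling their reads equally would give the small fraction far too much weight. Since passage depends on membrane material, I'll get the weights from our own filters at our working volume. I'll count stained whole water, fresh outflow and a cell-free blank at the same settings, making sure dim cells register. Where outflow exceeds the blank, f = (outflow − blank)/(whole water − blank). If counts fail, I'll use 0.12.

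Each taxon's combined share is (1 − f) × its cartridge share + f × its 0.1 µm share. I'll add eight 0.1 µm filters to the order and budget for sixteen libraries.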